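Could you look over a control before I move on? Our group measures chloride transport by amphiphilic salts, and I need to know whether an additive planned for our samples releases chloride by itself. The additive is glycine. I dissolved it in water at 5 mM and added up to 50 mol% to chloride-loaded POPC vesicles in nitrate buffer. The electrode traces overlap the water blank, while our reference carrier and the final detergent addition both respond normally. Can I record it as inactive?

A flat trace can reflect delivery when the test compound is a self-associating amphiphile, since some transport chloride from DMSO stocks yet appear inactive from plain water. Evidence for that is mixed, so check it by comparing solvents when you test your amphiphilic salts.

Here you added glycine, which is small, freely soluble and has no hydrophobic portion to drive self-assembly. Water is the right solvent, and a DMSO repeat is unnecessary. Subtract the water blank, record no detectable transport up to 50 mol% from a 5 mM aqueous stock, and carry on.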